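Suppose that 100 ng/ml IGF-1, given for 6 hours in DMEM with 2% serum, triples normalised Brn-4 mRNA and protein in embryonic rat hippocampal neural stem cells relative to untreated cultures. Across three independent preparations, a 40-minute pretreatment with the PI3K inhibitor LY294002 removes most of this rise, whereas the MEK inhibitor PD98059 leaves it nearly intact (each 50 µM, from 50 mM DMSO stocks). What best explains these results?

IGF-1 most likely raises Brn-4 expression mainly through PI3K signalling, with little need for MEK/ERK. The IGF-1 receptor can activate both pathways, but only the PI3K inhibitor removes the response. The parallel rise in mRNA and protein points to increased transcription or transcript stability, and six hours is too short for selective growth of Brn-4-positive cells to plausibly triple the signal.

Could the solvent account for the inhibition, given that the comparison cultures were untreated? Each stock is diluted 1,000-fold, giving 0.1% DMSO, which is usually well tolerated over this period. Moreover, the PD98059 cultures receive the same amount and still respond almost fully, so DMSO does not explain the loss with LY294002.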